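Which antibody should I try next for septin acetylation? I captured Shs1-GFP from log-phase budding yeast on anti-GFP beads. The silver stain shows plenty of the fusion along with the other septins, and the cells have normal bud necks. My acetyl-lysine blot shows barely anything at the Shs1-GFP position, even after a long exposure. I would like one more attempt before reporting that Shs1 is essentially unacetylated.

**Best answer:** A strong protein band with little acetyl signal can arise because C-terminal GFP suppresses Shs1 acetylation while allowing septin assembly. Change your bait first. Leave Shs1 untagged, purify the intact complex through Cdc11-GFP, and separate Shs1 from Cdc3 on a 7.5% gel. Read the native Shs1 band, dividing its acetyl signal by the Shs1 recovered. Switching to triple-HA is unsafe, since even that 3 kDa tag appears to reduce the signal. The effect has not been quantified, so run your fusion alongside and compare the ratios.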